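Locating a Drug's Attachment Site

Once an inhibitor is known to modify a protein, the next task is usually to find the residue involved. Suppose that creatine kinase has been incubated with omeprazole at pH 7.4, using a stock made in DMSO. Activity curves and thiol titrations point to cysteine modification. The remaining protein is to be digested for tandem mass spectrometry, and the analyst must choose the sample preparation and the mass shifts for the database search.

A conventional search finds only the modifications it is given, so the linkage must be considered first. Entering just the gastric disulfide can miss the site entirely. That product is expected from acid-activated drug. Unacidified omeprazole can instead give a reduction-resistant adduct, probably by attack of cysteine on benzimidazole C2, often with loss of the pyridine portion.

Begin by treating partly inactivated protein with 5 mM DTT for 15 minutes. Compare activity and thiols per monomer with their values just before reduction, centrifuging, desalting and remeasuring protein for each count. If both rebound, a disulfide is likely, and the digest should be prepared without reductant.

If inactivation merely stops and the thiols remain blocked, digest the DTT-treated protein. Search for both benzimidazole-only and two-ring adducts as variable cysteine modifications. Calculate each shift from its composition: simple methoxybenzimidazolyl substitution adds 146.05 Da. Because the proposed structure rests on few spectra, allow for neighbouring masses, including about 148 Da, and inspect the fragments manually. Finally, confirm by mutation which modified cysteine actually accounts for the inhibition.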